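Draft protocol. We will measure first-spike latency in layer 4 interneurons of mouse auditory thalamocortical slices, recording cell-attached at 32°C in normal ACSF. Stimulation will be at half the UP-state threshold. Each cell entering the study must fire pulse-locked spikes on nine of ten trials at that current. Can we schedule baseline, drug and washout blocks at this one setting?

Comments. The stimulus is set by one response and used to test another, which fails if the second needs more drive. In Chlamydia, for example, starvation that induces stress genes can be too mild to produce the loss of downstream transcript seen under harsher treatment. In these slices, UP states often start below the current for direct spiking, so avoiding them can lose directly driven cells. Your cells, however, must already fire reliably at the working current, and you are timing their spikes without counting responders. One setting will do for cells that qualify, but expect very few to do so at this current, and apply your conclusions only to these unusually easily driven cells.

1. Find the UP-state threshold and halve the current.
2. Admit cells by your criterion.
3. Run all three blocks in normal ACSF.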